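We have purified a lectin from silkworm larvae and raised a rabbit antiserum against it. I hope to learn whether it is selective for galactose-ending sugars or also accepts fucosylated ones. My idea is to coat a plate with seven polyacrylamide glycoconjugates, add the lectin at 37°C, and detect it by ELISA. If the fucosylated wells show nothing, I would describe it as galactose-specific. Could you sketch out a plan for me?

Your specificity claim would rest on blank wells, so put your effort there. Norovirus-like particles can bind a glycan on human serum albumin (HSA) yet read negative with it on polyacrylamide. Whether your lectin behaves similarly is unsettled, so don't assume that the carriers are interchangeable or that HSA will win.

Buy both forms of the seven sugars where available, and coat each at 1 μg per well. Start with lectin at 10 μg/ml for 1 hour at 37°C. If a fucosylated sugar binds on only one carrier, and unrelated glycans on that carrier stay blank, count it and name the conjugate.

Next, repeat the negatives with incubations at 4°C. Cooling often stabilizes weak protein-glycan interactions, and it uncovers weak norovirus particle binding in a few experiments. Report cold hits with their temperature. To corroborate the pattern on natural glycans, compare fucosyltransferase-transfected cells with empty-vector controls.

If the fucosylated wells remain empty throughout, name the galactose conjugates that bound and write that no binding was detected to the fucosylated HSA and polyacrylamide conjugates at 37°C or 4°C.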